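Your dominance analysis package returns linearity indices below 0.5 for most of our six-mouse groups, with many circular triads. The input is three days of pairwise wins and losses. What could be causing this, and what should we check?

The likeliest cause is too little data from hierarchies that are still settling. Six mice give 15 pairs, and with only three results per pair, chance reversals readily create circular triads. Landau's index is also coarse at this size: five circular triads put it below 0.5.

First rule out an input problem by running a made-up, perfectly ordered group, which should return 1. Then compare one real matrix with your score sheets, checking IDs, winner and loser columns, and how ties or untested pairs were entered.

Next, look at each day separately. If winners change between days, continue daily round robins until the order holds for four days, and drop the early sessions by the same rule for every group. Cagemates should have lived together for at least two weeks. If these are tube tests, also count wins by starting side, and correct tilt or lighting if it's far from even. Singly housed males meeting only in the tube may need a round robin of supervised home cage encounters to form ranks. This varies between labs, so check it in one group first.

If the same triads recur daily, the groups may really be nonlinear, often with one clear dominant above similar subordinates. In that case, use David's scores and compare only the consistent extremes. Don't rely on the linearity p-value, because six animals need a perfect order to reach significance.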